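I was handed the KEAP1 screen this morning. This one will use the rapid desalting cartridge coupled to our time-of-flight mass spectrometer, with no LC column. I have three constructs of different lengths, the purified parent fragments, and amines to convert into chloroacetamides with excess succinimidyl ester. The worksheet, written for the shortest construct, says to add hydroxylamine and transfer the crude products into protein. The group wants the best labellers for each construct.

The cartridge will wash away small molecules, but only after the protein has spent the whole incubation with hydroxylamine. That exposure can cost some proteins their signal. Destabilisation is a suggested but unproven cause, so I cannot count on desalting to help, or on one construct to speak for another.

I will first give all three the complete incubation with DMSO, hydroxylamine alone, and amine-free reaction mixture both quenched and unquenched. I need absolute counts, masses and any ladder of 76 Da additions.

I will leave the master plate unquenched. Constructs that keep their signal get an aliquot freshly quenched at the tested level. Those that lose it get untreated material, provided the unquenched blank leaves them largely unmodified. If both routes fail, I will cut the ester or purify.

Every plate needs DMSO and reagent-only wells to reveal background. I will accept expected single adducts that outdo the parent at matched concentration, discard repeat labellers, and keep separate rankings for each construct and condition. Purified retests come next, followed by lysate competition before I claim selectivity.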